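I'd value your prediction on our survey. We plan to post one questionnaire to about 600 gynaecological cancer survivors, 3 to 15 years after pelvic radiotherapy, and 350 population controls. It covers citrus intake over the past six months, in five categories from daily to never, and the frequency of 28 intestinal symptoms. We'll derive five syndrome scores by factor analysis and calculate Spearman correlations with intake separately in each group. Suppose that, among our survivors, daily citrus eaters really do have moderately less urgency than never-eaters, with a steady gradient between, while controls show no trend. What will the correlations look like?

Let's turn that gradient into a number. Suppose "moderately less" means roughly half a standard deviation of urgency between daily eaters and never-eaters. Across four category steps, that is about 0.12 standard deviations per step. If intake has a spread of about 1.2 categories, we get a correlation of roughly 0.15 in magnitude. Most women sit between the extremes, and urgency varies widely within each category, so a worthwhile difference gives a modest coefficient.

Could ties and imperfect recall hide it? Five categories cost us little when responses are reasonably spread, and a steady gradient is just what Spearman's method detects. With 600 replies the standard error is about 0.04, or about 0.05 with 400, so we would have to lose around a third to a half of the association before it slipped below significance. Some weakening is likely, but it should usually remain visible.

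We should also ask whether women with bad urgency have given up citrus. That is plausible, since our six-month window falls years after radiotherapy, and avoidance could produce the whole gradient while leaving controls flat. But we have assumed that the gradient exists, and the correlation will be the same whichever way the cause runs. This limits any claim that citrus protects without changing our prediction.

So, with higher scores meaning more citrus and worse symptoms, we expect a weak negative correlation with the urgency syndrome in survivors, roughly −0.1 to −0.2 and probably statistically significant. The sign flips if we code daily as 1 and never as 5. In controls we expect a value near zero, usually within about 0.1 either way. The other four syndromes cannot be predicted from this premise, though any that track urgency may lean the same way. We would report that survivors who eat citrus more often have less urgency, leaving the cause open.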